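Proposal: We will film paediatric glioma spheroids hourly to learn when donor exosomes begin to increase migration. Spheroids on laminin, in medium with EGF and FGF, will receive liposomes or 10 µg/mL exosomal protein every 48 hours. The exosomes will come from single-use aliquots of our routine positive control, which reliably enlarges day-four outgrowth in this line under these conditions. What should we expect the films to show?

Review: Damage from repeated thawing would be the usual concern, but single-use aliquots dispose of it. More interesting is that you are supplementing cells with something they also secrete. If a culture's own provision fills its capacity to respond, an active supplement looks useless. That may be why glioma spheroids in rich medium can ignore donor exosomes until their own release is reduced with GW4869.

Such a false negative requires that there be no room for a further response. Your stock is a positive control in the same line, dose and medium, so there plainly is room, and you need no inhibitor groups.

Expect the treated curve to rise above the liposome curve by day four, with the onset left for the films to establish. Go ahead with the two groups, normalise each spheroid to its starting area, and estimate the time of separation across independent experiments.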